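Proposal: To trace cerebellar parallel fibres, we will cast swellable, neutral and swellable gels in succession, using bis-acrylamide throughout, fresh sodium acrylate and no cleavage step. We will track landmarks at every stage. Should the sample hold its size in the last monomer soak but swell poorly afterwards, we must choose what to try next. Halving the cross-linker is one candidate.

Review: Each polymer here forms in contact with a predecessor of the same chemistry. Unfinished reactions in an earlier layer can resume during the next, adding connections that appear in no recipe.

Connections between your gels would probably act like extra cross-links and restrain the final swelling. You could mistake that for too much bis, halve it, and get a fragile sample whose networks are still tied together.

Test quenching first. Polymerized bis gels retain unreacted vinyl groups that the next gel can incorporate. Before each further casting, consume them with 0.2% APS and 0.2% TEMED in water alone, for 2.5 hours at 37 °C. Wash twice in water for 30 minutes, first at 37 °C and then at room temperature. Compare final swelling with an unquenched neighbouring slice, and reduce the cross-linker only if it remains poor.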